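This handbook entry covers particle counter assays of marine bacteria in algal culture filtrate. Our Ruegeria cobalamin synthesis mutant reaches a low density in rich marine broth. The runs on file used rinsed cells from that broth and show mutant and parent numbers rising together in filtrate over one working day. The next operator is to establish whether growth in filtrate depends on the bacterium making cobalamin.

Most people would rinse harder and recount, but intracellular cobalamin stays put and keeps working.

1. Find a cobalamin concentration in defined medium that restricts yield without reducing viability, because poor broth growth does not establish depletion.
2. Prepare both strains with this concentration and with excess, so medium effects can be distinguished.
3. Inoculate filtrate with and without cobalamin, since rescue ties failure to the vitamin.
4. Count over additional generations, because reserves delay plateaus.
5. Infer a probable synthesis requirement if only the restricted, unsupplemented mutant stops, since the controls implicate missing cobalamin.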